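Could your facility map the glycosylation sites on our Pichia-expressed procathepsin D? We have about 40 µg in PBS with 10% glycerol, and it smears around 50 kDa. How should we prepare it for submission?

That should be feasible by LC-MS/MS, and 40 µg is normally ample. The smear fits heterogeneous Pichia mannosylation.

1. Keep it in PBS and glycerol, which are removed during sample cleanup. Freeze about 30 µg in a low-binding tube and ship on dry ice once we've confirmed the booking.
2. Run 2 µg each with and without Endo H on a gel. Collapse to a sharp band confirms N-glycans, while residual smearing suggests O-mannosylation or proteolysis.
3. Include the gel image, concentration and full construct sequence with tags.

Please leave the submitted portion glycosylated. The usual approach is Endo H, which leaves one GlcNAc marking each occupied site, followed by trypsin, with chymotrypsin for coverage gaps. Tell us if you also want glycan compositions or O-linked sites, as these need additional glycopeptide analysis.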